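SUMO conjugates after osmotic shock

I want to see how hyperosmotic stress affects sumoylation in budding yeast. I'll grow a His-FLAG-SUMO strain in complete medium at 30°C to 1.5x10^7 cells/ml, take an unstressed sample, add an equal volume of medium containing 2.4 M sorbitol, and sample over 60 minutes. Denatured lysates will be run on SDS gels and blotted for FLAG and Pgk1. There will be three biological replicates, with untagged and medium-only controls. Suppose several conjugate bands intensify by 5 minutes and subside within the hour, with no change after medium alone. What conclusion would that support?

The natural reading is that hyperosmotic shock rapidly and transiently increases the sumoylation of several proteins. The medium-only control excludes dilution, fresh nutrients and handling, while the untagged strain and Pgk1 cover antibody background and loading.

Might this be a response to sorbitol itself? That would require it to act as a nutrient, signal or chemical insult within 5 minutes. Sorbitol is unreactive, enters budding yeast poorly and is barely metabolised during growth on glucose, which is why it is a standard osmolyte. At the final 1.2 M, it draws water out within seconds. Cells then activate the HOG pathway and accumulate glycerol over tens of minutes, matching the rise and fall you describe. A sorbitol-specific effect is therefore an unlikely explanation.

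The osmotic interpretation holds: the shock causes a net increase in several SUMO conjugates within 5 minutes, which subsides within the hour, on the timescale of adaptation. Which proteins are modified, and whether attachment speeds up or removal slows, are the next questions.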